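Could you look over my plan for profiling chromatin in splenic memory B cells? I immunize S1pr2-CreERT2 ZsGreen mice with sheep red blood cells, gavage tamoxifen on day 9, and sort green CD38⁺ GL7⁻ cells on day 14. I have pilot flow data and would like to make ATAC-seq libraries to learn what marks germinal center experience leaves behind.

Green memory cells arise both from germinal centers and directly from activated B cells expressing S1pr2. The direct route persists, so postponing tamoxifen won't help, and it might supply half your nuclei. Isotype selection drops authentic cells, while antigen selection can favor the direct route.

Introduce Vav-tTA and tetO-H2B-mCherry to track divisions, and supply doxycycline over days 6–12. Prepare libraries from green memory cells whose mCherry has faded like that of germinal center cells, keeping bright ones separately. Reports conflict and your immunogen may behave differently, so check that the faded fraction is more mutated.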